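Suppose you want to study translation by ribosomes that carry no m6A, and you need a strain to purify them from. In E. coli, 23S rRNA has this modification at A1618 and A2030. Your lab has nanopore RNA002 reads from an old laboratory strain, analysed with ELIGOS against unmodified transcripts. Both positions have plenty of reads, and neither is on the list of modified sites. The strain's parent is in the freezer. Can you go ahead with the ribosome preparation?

Most of us would count two missing calls as two missing methyl groups and start the culture. But ask what wild type would show. With this workflow, A2030 is normally called and A1618 is normally missed, although the modification is identical. You have evidence about A2030 only, and these ribosomes could retain half their m6A. Deciding that nanopore cannot see m6A would be wrong too, because you would discard your one real clue.

So thaw the parent and process it identically. This matters most, because it tells you which individual sites you can see. Other labs have had mixed results, and you should verify the pattern yourself.

For each position, divide the native ratio of errors to correct bases by the same ratio in the unmodified control. That is the odds ratio. Require at least 2.5, with an adjusted P no greater than 0.00001, then tune both on known parental sites. Inspect about five nucleotides each way, since a modification disturbs its neighbours.

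Now sort the absences. If the parent also lacks a call, or coverage is poor, write "undetermined". Expect that for A1618, as for the three m5C sites and 16S m4Cm1402. If the parent has the call and coverage is good, write "candidate loss or reduction".

Next, look at each candidate's error rate. Matching the transcript supports loss, matching the parent suggests a cutoff artefact, and falling between them suggests partial modification. Do not convert these rates into percentages methylated, because they are only semiquantitative.

Finally, examine rlmJ, the gene responsible for A2030, along with its promoter. Test both adenosines by SELECT or oligonucleotide mass spectrometry, ideally beside knockout and complemented controls. Nucleoside mass spectrometry of purified 23S should show about half the usual m6A if one site is lost, though it cannot say which. Prepare your ribosomes once both sites are shown to be unmethylated.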